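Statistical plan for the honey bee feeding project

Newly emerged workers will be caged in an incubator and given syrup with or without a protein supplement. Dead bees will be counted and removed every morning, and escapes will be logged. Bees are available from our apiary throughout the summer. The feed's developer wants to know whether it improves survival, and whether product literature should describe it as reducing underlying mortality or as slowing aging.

**Primary outcome.** We will present Kaplan–Meier curves and a Cox hazard ratio, allowing for clustering by cage.

**Replication.** The experiment will be repeated on another date with different colonies. Choosing the wording from one significant mortality parameter is unsafe, since fitted starting risk and slope compensate. Their shares of the benefit can swing between cohorts despite narrow intervals and a steady hazard ratio.

**Estimation.** For each cohort, we will fit Gompertz hazards, a·exp(bt), from first feeding, letting both parameters depend on diet. We will tabulate a and doubling time, ln(2)/b, with intervals. Sensitivity checks will comprise curve overlays, delayed entry and censoring the last survivors.

**Decision.** Supplement effects on b will be contrasted using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), as will effects on log(a). Either claim requires an effect that reappears with similar sign and size. Declaring the other parameter unaffected requires tight intervals around zero. Otherwise, we will claim at most improved survival.

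**Limits.** These precautions draw on narrow evidence from mice. Disagreement could reflect real seasonal biology or fitting artifacts.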